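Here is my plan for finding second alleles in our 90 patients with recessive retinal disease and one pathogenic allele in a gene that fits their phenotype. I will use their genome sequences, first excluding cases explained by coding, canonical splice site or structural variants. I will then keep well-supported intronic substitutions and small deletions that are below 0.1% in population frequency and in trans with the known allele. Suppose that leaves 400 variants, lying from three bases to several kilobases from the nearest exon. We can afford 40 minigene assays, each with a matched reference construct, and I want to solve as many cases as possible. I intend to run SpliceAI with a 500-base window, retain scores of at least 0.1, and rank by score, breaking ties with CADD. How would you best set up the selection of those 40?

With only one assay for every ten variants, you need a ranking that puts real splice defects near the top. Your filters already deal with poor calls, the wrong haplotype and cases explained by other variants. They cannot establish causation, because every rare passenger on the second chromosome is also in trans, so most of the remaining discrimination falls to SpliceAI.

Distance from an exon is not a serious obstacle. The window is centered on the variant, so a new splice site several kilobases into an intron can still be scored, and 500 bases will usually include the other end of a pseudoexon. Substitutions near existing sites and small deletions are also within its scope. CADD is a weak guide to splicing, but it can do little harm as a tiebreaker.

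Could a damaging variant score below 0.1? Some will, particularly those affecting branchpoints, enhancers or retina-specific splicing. Can any of those be found without searching hundreds of harmless low scorers? Branchpoints can, because their locations have been mapped or predicted. The reason to make that effort is empirical: confirmed branchpoint variants are regularly undercalled by SpliceAI and CADD, and can receive no SpliceAI signal at all. How many extra cases this would solve in your cohort is unknown.

I would therefore make a second shortlist from all 400, with no SpliceAI requirement. Annotate them with BPHunter and retain scores of 3 or more, putting first those that delete the motif or alter the branchpoint or its −2 position. Add variants that create an AG between the branchpoint and the normal acceptor, which can disrupt splicing without touching the motif. Running a few established pathogenic examples through these steps will show whether they work.

Allocate places to this shortlist according to segregation and phenotype fit, and protect them from later sorting by SpliceAI. Give the rest of the 40 to your existing ranking. Design the readout to catch retained intron as well as a skipped exon, since a lost branchpoint can produce either.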